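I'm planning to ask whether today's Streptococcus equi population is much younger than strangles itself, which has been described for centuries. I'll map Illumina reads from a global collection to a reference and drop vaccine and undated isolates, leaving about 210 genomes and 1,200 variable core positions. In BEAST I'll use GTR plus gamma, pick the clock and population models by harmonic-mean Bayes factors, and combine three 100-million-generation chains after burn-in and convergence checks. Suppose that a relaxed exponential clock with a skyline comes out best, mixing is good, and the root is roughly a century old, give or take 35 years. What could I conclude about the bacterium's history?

Culture and storage do more than preserve isolates: passage adds mutations, while freezing stops the clock. With vaccine strains removed and isolation dates used, a few laboratory changes among 1,200 variable positions are unlikely to move the root by centuries.

Mapping and filtering also shape the data. Retained recombinant tracts can lengthen branches, and using only variable sites inflates the per-site rate unless constant sites are accounted for. However, S. equi is highly clonal, and rate rescaling largely cancels when tip dates calibrate the tree.

Model selection matters more, because harmonic means are unreliable and good mixing does not prove temporal signal. Date shuffling and an alternative clock would check this. Still, overturning the conclusion requires a severalfold age error, whereas a shift of decades would leave it intact.

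The reasonable conclusion is that the sampled global population descends from an ancestor living roughly 65–135 years ago, much later than early descriptions of strangles. Assuming those accounts describe the same infection, this suggests that one lineage spread and replaced older diversity, through a sweep or bottleneck. The date marks the common ancestor of the sampled survivors, so it does not date the species or disease, identify the cause of replacement, or exclude unsampled older lineages.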